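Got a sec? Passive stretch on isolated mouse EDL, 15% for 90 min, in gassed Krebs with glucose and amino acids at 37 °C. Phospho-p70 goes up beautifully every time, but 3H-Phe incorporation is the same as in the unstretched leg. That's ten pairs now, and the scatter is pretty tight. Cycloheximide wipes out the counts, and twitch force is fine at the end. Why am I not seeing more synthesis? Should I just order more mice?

Don't order more mice yet. Try high-glucose DMEM (25 mM) first. In Krebs, even with glucose and 1× MEM amino acids, stretch can raise phospho-p70 without detectably raising synthesis, whereas DMEM supports both. DMEM has more amino acids, plus vitamins, but which ingredient matters is unknown, so replace the whole medium. Your ten tight pairs suggest little change in Krebs, and your controls argue against dead muscle or nonspecific counts.

Confirm this in four to six pairs, measuring both endpoints. Preincubate for 30 minutes, replace the gassed medium every 30 minutes, and label during the final 30 minutes of intermittent stretch. Use a flooding concentration of phenylalanine, 2.7 mM including DMEM's 0.4 mM. Otherwise, amino acids released by proteolysis can dilute the tracer and hide an increase.

If that's flat, I'd suspect timing or oxygen supply. Try returning the muscles to resting length for one to two hours, then labeling for 30 minutes. At 37 °C, an EDL can develop a hypoxic core despite a respectable twitch. Use muscles of about 10 mg or less, or drop to 30 °C. Raised phospho-AMPK or phospho-eEF2 in your existing lysates would point toward energy stress restraining translation.

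The quickest way to separate these is three or four resting pairs in DMEM with and without 100 nM insulin. If insulin raises incorporation, the preparation can respond, so pursue the later window. If it doesn't, fix the incubation first. Should delayed labeling in DMEM also be flat, switch to nerve-evoked contractions in vivo, sampling three to six hours later.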